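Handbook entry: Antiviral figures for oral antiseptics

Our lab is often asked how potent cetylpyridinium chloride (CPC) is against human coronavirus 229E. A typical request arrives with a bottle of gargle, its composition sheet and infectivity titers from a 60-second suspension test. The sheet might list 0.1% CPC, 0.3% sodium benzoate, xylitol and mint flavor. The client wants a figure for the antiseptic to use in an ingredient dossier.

1. Read the whole composition, looking for aromatic or hydrophobic anions. Ingredients that kill nothing can still suppress CPC, and benzoate can cost it a couple of logs.
2. Convert amounts with mM = 10,000 × percent (w/v) / molecular weight, because percentages obscure molar ratios. This gargle has about 21 mM benzoate and 3 mM CPC.
3. Above all, test CPC by itself and with each suspect added back, beside the gargle and its vehicle. Repeating only the gargle repeats its bias. Keep concentration, pH, soil and time equal.
4. Stop contact by spin column, then check recovery and cytotoxicity, since these limit what you can measure.
5. Compare values of log10(control titer / treated titer). A loss beyond replicate scatter identifies an antagonist. If neither treatment leaves detectable virus, dilute both and retest, because the detection limit can hide differences.
6. Compare the rebuilt mixture with the gargle. A mismatch suggests another interaction or a different CPC content.
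7. Give the client the figure measured for CPC alone. The benzoate evidence is too slender to support adjusting product figures arithmetically.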